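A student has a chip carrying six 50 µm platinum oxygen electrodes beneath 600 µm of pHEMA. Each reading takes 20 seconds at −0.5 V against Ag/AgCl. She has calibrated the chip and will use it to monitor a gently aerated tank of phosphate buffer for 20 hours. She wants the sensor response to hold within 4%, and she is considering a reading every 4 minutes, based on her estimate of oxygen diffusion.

Question 1. What could her schedule do to the trace if the tank's oxygen never changes?

The current magnitude could climb by about 30%. Under this coating, each pulse adds roughly 0.1%, and she would apply 300 of them. Her diffusion estimate addresses oxygen replenishment but misses this cumulative gain.

Question 2. How should she choose the spacing?

She should work out how many pulses she can afford. Dividing 4% by 0.1% gives 40, so over 1,200 minutes they must be at least 30 minutes apart. Hourly readings leave more margin and sacrifice little, because the gel needs over half an hour to register most of a change.

Question 3. The per-pulse figure is only a first estimate. How can she verify it?

She should run three sensors half-hourly and three hourly for 20 hours, without protein and at constant oxygen and temperature. After regressing the mean magnitude of each pulse's last 5 seconds against time, she calculates 100 × slope × interval / initial magnitude. Matching values support a limit based on pulse count.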